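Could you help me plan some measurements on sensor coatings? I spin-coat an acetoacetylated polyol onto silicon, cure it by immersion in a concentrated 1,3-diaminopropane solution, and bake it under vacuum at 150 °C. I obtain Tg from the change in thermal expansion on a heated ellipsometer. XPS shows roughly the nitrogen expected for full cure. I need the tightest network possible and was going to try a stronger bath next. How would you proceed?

A quick reading would call these coatings fully crosslinked because the nitrogen matches, when your bath may already be too rich. It supplies far more amine than the film has acetoacetate, so many diamines bind at just one end. A three-atom spacer lets the other end close onto the same enamine, forming a six-membered aminal. This retains nitrogen but makes no crosslink, and it apparently survives a vacuum bake. Easy evaporation from a thin layer is no guarantee against it.

I would work in this order.

1. Change the diamine if you can. The possible ring has three more atoms than the spacer, so a long ether diamine makes closure unfavorable. Its Tg should plateau once the excess is removed. Keep it as a control in any case.
2. If diaminopropane must stay, meter it into the casting solution just before spinning. Even a dilute bath can be a huge excess for so little polymer. Try 0.8, 1.0, 1.2, 1.5, 2.0, 2.5 and 6 amine groups per acetoacetate.
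3. Hold thickness and baking constant, then measure Tg and the breadth of the bend in each ellipsometry curve. Include a dipped coating. Expect the highest Tg near 1.0–1.2, with lower values at large excess.
4. Record infrared spectra before and after baking, using thicker companion films if necessary. Enamine absorbs near 1649 and 1597 cm⁻¹. Recovery of the 1739 cm⁻¹ ester with a band near 1238 cm⁻¹ points toward aminal, while a ketone band at 1714 cm⁻¹ indicates unreacted groups.
5. Measure swelling in solvent vapor on the ellipsometer. Within each diamine series, favor the feed with low swelling and high Tg.

Cyclization is the likely explanation for such a decline, though it has not been established for coatings like yours. Let the swelling measurements determine the final recipe.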